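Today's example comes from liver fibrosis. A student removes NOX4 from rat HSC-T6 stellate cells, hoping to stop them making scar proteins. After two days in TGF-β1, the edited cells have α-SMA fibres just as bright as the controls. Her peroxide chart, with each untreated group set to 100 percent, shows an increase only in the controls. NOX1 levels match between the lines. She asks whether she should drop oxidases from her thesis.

Ask her what those two 100 percent bars were before she scaled them. The knockout's could be much taller. Cells lacking NOX4 can stop responding with extra peroxide while NOX1 keeps their resting production high. Matching NOX1 levels cannot exclude this, because the enzyme depends on partners, and the common subunit p22phox may have increased.

Her most useful move is to express all four groups as H₂O₂ per milligram of protein per hour and compare them directly. If the knockout runs high, she should blot p22phox and profile the other partners and isoforms.

She should then knock down NOX1 in the edited cells, using siRNA because a permanent double knockout may fail. If peroxide and α-SMA induction both collapse, her single knockout was hiding a real dependence. Single and combined knockdowns in parental cells and a second line will show whether that redundancy extends beyond edited cells.

Not every lab sees this pattern, and p22phox's causal role is still a hypothesis. Treat it as something to check in your own cultures.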